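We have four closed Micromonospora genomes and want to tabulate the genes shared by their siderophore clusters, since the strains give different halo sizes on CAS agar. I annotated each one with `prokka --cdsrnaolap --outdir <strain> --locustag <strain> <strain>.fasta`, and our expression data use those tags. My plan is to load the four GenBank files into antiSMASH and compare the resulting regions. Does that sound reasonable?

Yes, use your GenBank files. Prokka input can mislead when its default filter has deleted coding sequences overlapping predicted RNAs, leaving antiSMASH to show real genes as missing. That is the reason for starting some comparisons from unannotated DNA. Your command includes `--cdsrnaolap`, so those coding sequences were kept in all four genomes, and you have no need to call genes again.

Run antiSMASH as planned, keep your tags, and pair the genes by protein similarity and order. As in any comparison, confirm apparent absences with tblastn before you report them.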